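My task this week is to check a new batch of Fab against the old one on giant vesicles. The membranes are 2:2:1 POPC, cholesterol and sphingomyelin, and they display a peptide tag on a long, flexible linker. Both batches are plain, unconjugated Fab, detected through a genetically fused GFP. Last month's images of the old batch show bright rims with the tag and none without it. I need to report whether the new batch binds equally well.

Cholesterol-rich vesicles would need a PEG-lipid coat if the Fab carried an aromatic or similar membrane-seeking group that stuck to exposed lipid. This Fab has no such attachment, and the existing blanks are dark, so I will keep the recipe. I will run both batches at matched concentrations below saturation on one vesicle preparation, including the routine tag-free control. With microscope settings fixed, I will compare equatorial rim-to-background ratios for at least 20 vesicles each. Agreement within normal repeat variation, with blanks near 1, will pass the batch.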